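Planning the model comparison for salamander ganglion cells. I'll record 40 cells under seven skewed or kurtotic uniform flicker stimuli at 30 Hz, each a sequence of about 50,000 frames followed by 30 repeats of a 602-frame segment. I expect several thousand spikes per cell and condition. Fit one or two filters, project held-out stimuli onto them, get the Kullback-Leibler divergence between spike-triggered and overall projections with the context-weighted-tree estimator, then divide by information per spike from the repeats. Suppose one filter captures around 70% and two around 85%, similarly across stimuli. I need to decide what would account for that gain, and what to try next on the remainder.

Context-tree weighting was developed for discrete symbol sequences and relies on having enough samples to populate its branches. Here the symbols are discretised projections, and two dimensions are sampled more thinly than one, so the estimator might report information where none exists. At a rough 2 to 3 bits per spike, however, the gain is 0.3 to 0.45 bits. With thousands of spikes, only two dimensions and an estimator that penalises unsupported branches, bias is probably much smaller. Held-out evaluation also removes the reward for overfitted filters. Time-shifted spikes would show the floor, and a simulated one-filter cell would show any spurious gain. The held-out data should come from the long sequence, since 602 distinct frames cover a plane poorly.

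Spike-triggered averaging and covariance rely on Gaussian input, which these stimuli lack. A second filter could therefore merely repair a biased first one. That error should vary with skew and kurtosis, so a similar gain across seven distributions argues against it, and fitting by maximising information avoids it.

The denominator assumes that the repeats represent the whole stimulus. Thirty trials can inflate information per spike, and twenty seconds samples rare extremes unevenly. An error of roughly 5 to 10% would matter for the remainder, but it scales both models equally and cannot create the gain.

The gain most likely reflects real sensitivity to a second temporal feature. A second filter resembling the first one's derivative would suggest latency shifts or threshold crossing with spike-history effects, whereas two separate spike-triggered clusters would suggest converging ON and OFF pathways. For the remaining 15%, first extrapolate the repeat information to unlimited trials, using identical time bins for both quantities. Then try a model with spike-history feedback and gain control, evaluated through its predicted firing rate on the repeats. A third filter is worth keeping only if it improves held-out performance.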